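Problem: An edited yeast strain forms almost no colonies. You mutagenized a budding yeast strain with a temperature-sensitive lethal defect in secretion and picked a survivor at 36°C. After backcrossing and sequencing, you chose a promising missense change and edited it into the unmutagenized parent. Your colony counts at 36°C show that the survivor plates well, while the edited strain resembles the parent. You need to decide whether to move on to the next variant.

Crossing this variant off now could discard a real suppressor. The screen selected a whole genome, and the survivor may owe its growth at 36°C to your variant plus helpers that persisted through backcrossing. Alone, the variant may improve secretion yet leave cells short of what they need to form a colony. The main remedy is to test it under slightly cooler conditions as well.

1. Revert the variant in the survivor, and also introduce it into wild type to measure its own cost.
2. Plate the parent in 0.5°C steps downward from 36°C until colonies begin to appear. Near this threshold, a small functional gain should change survival visibly. Half a degree can matter, but no universal offset is known, so measure yours.
3. Before scoring edited lines again, commit to the threshold, 36°C and every step between. Report them all.
4. Plate all strains together at each temperature, including the parent and survivor. Measure temperature at the plates, and keep growth phase and exposure time constant.
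5. For each culture, divide colonies formed by cells plated. Compare strains within each temperature.
6. If the variant lowers viability by itself, compare the double mutant with the product of the single-mutant viabilities. For example, 0.20 and 0.80 predict 0.16 without interaction.
7. Confirm rescue in independent edited clones, and assay secretion directly if possible.

Rescue seen only on cooler plates identifies a partial suppressor. Loss of rescue after reversion shows that the survivor needs the variant, and better growth of the survivor than of the edited parent suggests helpers without identifying them. Drop the candidate only if reversion changes nothing and the recreated allele fails even near the parent's threshold.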